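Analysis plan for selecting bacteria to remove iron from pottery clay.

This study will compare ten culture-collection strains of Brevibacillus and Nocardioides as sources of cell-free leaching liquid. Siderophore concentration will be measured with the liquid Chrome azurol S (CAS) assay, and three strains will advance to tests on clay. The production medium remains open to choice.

The primary outcome will be each strain's maximum titer across substrates and sampling days. A single-substrate outcome could exclude the best candidate, because production in these genera depends on carbon source and the most productive source differs among strains.

Data will come from separate cultures on 20 mM glucose, 30 mM succinate and 5 mM benzoate, inoculated after three saline washes and sampled on days 3, 5 and 9. The M9-type base will contain no added iron. Phosphate will remain at about 70 mM as a precaution, since reducing it can lower yield in a rhodococcus.

Supernatants and medium blanks will be diluted fivefold in water. A valid run will require diluted medium to read like water with CAS reagent. Stable absorbances at 630 nm will be expressed as (blank − sample)/blank, converted within the linear range of desferrioxamine B standards in equally diluted medium, and multiplied by five.

Close values will count as ties. The three leading strains, and any tied with them, will advance on their best substrates.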